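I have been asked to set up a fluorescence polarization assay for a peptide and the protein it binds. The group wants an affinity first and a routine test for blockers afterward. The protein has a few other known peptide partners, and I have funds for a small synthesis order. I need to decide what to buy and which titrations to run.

My instinct is to put the dye on our peptide, which is right if it makes a soluble, tight tracer. But a weak one would sit mostly unbound at affordable protein levels, and those who run these assays have seen labels make peptides insoluble. Either could make a measurable interaction look hopeless.

All I really need is something fluorescent that our peptide can push off. If ours is poor, I will label a partner for the same site, ideally a stronger binder, that tolerates the dye. Shared key residues and mutations that abolish both interactions will guide my choice. I know of no comparison between this route and changing the linker or dye.

I will measure that tracer's Kd, set protein for half-maximal binding, and titrate in our unlabeled peptide. The precedent is a yeast kinetochore pair, so mine must earn acceptance through a sigmoidal fall that a nonbinder fails to give. A competition fit then yields an approximate affinity.

For blockers, I will keep our peptide as the positive control and confirm each hit against its binding directly.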